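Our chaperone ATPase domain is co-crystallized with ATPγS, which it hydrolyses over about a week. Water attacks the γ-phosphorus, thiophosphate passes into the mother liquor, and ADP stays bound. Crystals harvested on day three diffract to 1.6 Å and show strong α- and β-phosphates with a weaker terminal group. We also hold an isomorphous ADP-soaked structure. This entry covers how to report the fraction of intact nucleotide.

Use the ADP-soaked structure as the product reference. A soak can mislead when the attacked phosphorus remains in the bound product, because that phosphate may keep an inverted pose which added product does not adopt. Such cases call for analogue co-crystals aged to completion. Here the attacked phosphorus leaves with the thiophosphate, and neither phosphorus of ADP is inverted, so ordinary refinement is appropriate.

1. Calculate an omit map from a ligand-free model, so that the starting coordinates do not dictate the nucleotide density.
2. Superpose the soaked structure and copy its ADP, because it represents the species left in the site.
3. Refine ATPγS at occupancy q and ADP at 1 − q, since a filled site holds one or the other.
4. Judge q from the terminal thiophosphate group, which only intact analogue contributes. Restrain its B-factors to resemble those of neighbouring atoms, because B-factor and occupancy are correlated.
5. Repeat from different starting occupancies and inspect the difference map. Convergence and a clean map justify reporting q as the intact fraction.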